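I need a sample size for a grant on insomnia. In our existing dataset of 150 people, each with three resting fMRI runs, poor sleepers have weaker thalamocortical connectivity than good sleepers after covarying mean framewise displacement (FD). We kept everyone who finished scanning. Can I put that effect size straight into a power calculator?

Re-estimate the effect with several motion components as covariates first. Poor sleepers might doze and startle while good sleepers fidget evenly, and mean FD cannot tell those apart. You could end up powering the grant to detect an artifact.

Describe each trace by its distribution (mean, median, standard deviation, skewness, log maximum, gamma shape and log scale), its wavelet balance of fast and slow variance, and its Hurst persistence. Average over runs, standardize, and take about five principal components. Check whether your sleep groups differ on them. Next, remove the components from connectivity by regression and ask whether the features still predict the remainder, using partial least squares with permutations. If so, include more and repeat.

Calculate sample sizes from both the original and the newly adjusted effect, and budget for the larger sample. Required numbers scale roughly as 1/d², where d is the standardized effect, so an effect one quarter smaller needs nearly 80% more people.

The estimate could move either way or hardly at all, since this bias is poorly characterized. Adjustment may also absorb real insomnia variance.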